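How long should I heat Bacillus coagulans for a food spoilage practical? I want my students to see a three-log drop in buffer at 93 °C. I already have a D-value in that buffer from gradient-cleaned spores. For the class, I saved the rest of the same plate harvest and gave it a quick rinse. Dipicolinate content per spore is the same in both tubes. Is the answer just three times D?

Run a survival curve on the quickly rinsed spores your students will actually use. Keep the class concentration, buffer, tubes and temperature. Plate an unheated sample and a series of heated ones, continuing well past your predicted time. Plot log10(heated count/unheated count) and read off when it reaches −3. Only a straight plot justifies using 3D, with D = −1/slope.

The reason is that thorough cleaning can make a spore preparation easier to kill with moist heat. Barely washed plate harvests differ most from their purified counterparts, so your existing number could leave many more colonies than intended. Dipicolinate can be unchanged despite this, as can core hydration and germination speed.

That knowledge comes from a few B. subtilis and B. cereus strains, and I cannot give you its size in B. coagulans. To find out, heat rinsed and cleaned portions from two separate harvests, keeping counts, storage and preheating equal.

Allow for tube warm-up and batch differences, then rehearse with the class stock in the coolest rack position.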